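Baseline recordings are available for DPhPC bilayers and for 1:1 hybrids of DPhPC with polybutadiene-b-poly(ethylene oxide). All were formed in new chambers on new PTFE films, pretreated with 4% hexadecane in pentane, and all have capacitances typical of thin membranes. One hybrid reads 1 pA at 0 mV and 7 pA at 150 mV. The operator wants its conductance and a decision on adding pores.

A membrane without pores behaves approximately as a capacitor C in parallel with a leak conductance G. The recording also contains an offset, so the measured current is

I = offset + GV + C(dV/dt).

Once the voltage is constant and the charging transient has decayed, the last term vanishes. At zero voltage only the offset remains. Subtracting that reading and dividing by voltage gives

G = [I(V) − I(0)]/V.

This G includes any leakage at the oily rim. That complicates interpretation when the pretreatment contains silicone oil, with which these hybrids are reported to leak although pure DPhPC seals. Here the apertures received only hexadecane in pentane, and the equipment had no previous use to leave residue. Hexadecane suits both compositions, so the ordinary calculation can be taken at face value:

G = (7 − 1) pA / 150 mV = 0.04 nS.

This is below the customary guide of 0.1 nS, and the capacitance excludes an oil plug. The operator can add pores and compare the other baselines directly, with no change of preparation.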